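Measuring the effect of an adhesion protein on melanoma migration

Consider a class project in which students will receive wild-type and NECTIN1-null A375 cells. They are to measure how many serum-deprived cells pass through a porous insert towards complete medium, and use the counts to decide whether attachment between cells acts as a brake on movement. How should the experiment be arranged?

Most people would first pipette freshly detached cells directly above the attractant. Handled this way, or plated thinly, wild-type cells migrate roughly as much as the nulls, and the brake goes undetected.

To reveal it, plate 40,000 cells on each 6.5 mm insert (8 µm pores) and allow 12 hours of settling in medium free of serum, IGF1 and insulin. Only then transfer the inserts to complete medium for 6 hours. Fewer wild-type cells will cross. Stain an extra wild-type insert at transfer, and require visible junctions before accepting any negative result.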